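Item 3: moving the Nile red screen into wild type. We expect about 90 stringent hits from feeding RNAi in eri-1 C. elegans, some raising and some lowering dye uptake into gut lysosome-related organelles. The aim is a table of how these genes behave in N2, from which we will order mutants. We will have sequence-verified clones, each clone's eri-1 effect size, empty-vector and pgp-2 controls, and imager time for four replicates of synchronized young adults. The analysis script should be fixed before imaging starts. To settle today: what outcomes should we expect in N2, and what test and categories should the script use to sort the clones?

Losing eri-1 enhances RNAi, so the same bacteria will often produce less knockdown in N2, particularly for genes acting in resistant tissues such as neurons. The hits were also selected for extreme values, which tend to shrink on retesting in any strain. I therefore expect mostly effects in the original direction, many weaker, some undetectable and very few reversed. Intestinal RNAi works well in N2, so some should remain strong.

That makes reusing the stringent screening cutoff a poor choice, because it would label real but attenuated effects as failures. Significance alone would also mislead, since four replicates can leave a substantial effect unresolved. The table needs to separate small effects from uncertain ones.

Sequence verification settles clone identity, and synchronization limits differences in age. The pgp-2 control shows that feeding and staining worked, although it cannot establish knockdown of other genes. Worms on one plate share their conditions, so the unit of analysis should be the independent replicate, summarized as a log ratio to its same-day empty vector. With about 90 clones, a moderated t-test can stabilize the variance estimates, and making it two-sided allows reversals to show.

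The eri-1 effect supplies a direction and a yardstick, but its selection bias means that a smaller N2 value does not prove a strain difference. Nor does an absent RNAi response predict a normal mutant, since the knockdown may simply have been insufficient.

I would fix the script to run that test against zero at a 5% Benjamini-Hochberg false discovery rate, reporting each effect, its 95% confidence interval and its fraction of the eri-1 log effect. Significant clones in the original direction are "retained" if they reach half that effect, a practical convention, and "weaker" otherwise. Significant clones in the opposite direction are "reversed." The remainder are "little or no RNAi effect in N2" if the interval excludes half the original effect, and "inconclusive" if it does not. Mutant orders should start with the retained and weaker groups, with neither nonsignificant category recorded as a false hit.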